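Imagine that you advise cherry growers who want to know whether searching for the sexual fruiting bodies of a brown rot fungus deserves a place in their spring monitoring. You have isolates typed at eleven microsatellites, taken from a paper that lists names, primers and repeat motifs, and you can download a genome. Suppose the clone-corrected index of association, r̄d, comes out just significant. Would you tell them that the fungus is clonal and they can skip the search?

Notice that the paper gives no genome positions. Eleven names needn't mean eleven loci. Markers overlap in a published panel for a pine needle fungus, and yours might too. Any that do are tightly linked, which is likely to nudge r̄d toward clonality, though we don't know how far. So run blastn against the genome and compare coordinates. If you find overlaps, first try one marker per group, rebuild the genotypes, clone-correct and retest. Should the signal vanish, even if lost power might be why, you have no firm case for clonality. Keep the spring search.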